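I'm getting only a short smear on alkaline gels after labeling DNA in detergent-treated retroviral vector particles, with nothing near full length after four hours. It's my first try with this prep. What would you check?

I'd check the detergent first, because too much disrupts cores and leaves mostly short products. Titrate Triton X-100 or NP-40 from about 0.005 to 0.1% at fixed particle input. If none works, try melittin with around 50 µM IP6, which is gentler on cores. If your vector is MLV, include IP6 from the start and test adding 6.7 mM neutralized ATP at 3.3 mM MgCl2, since long products can also depend on millimolar ribonucleotides.

Next, make sure the labeled nucleotide isn't limiting. Keep all four dNTPs at 100 µM or more, with magnesium in excess over the dNTPs. Chase half a reaction with 0.5 mM unlabeled dNTPs, then incubate both halves overnight. Longer products only after the chase indicate nucleotide starvation, while improvement in both means four hours was too short.

If everything stays short, incubate a DNA ladder with the prep to test for nucleases. Degradation calls for fresh particles purified through 20% sucrose.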